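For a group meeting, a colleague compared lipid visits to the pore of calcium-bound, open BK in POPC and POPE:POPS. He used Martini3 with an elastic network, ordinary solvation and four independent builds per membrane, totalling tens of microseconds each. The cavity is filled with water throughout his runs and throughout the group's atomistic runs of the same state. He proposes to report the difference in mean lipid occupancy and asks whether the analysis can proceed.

A hasty comparison can assign a membrane effect to the wrong state when the coarse-grained pore stays wet although its atomistic counterpart dries. That is a concern for calcium-free BK, where hydration can govern both lipid entry and its dependence on composition. Such a case calls for an additional set of runs with water kept out.

Here the channel is calcium-bound and open, and its cavity stays hydrated at both resolutions. The wet pore is the state he means to describe, so forcing it dry would add nothing to his question. He should proceed as proposed.

He can count headgroup beads, tail beads and distinct lipids within a cylinder of 1 nm radius running 2 nm from the innermost filter residue toward the cytoplasm. After discarding equilibration, he should average within each build and report the difference between membranes, with uncertainty taken from the variation among builds. Occasional headgroups should be described as visits, since they do not establish block. A pure POPE control is needed if he later wants to attribute a difference to charge.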